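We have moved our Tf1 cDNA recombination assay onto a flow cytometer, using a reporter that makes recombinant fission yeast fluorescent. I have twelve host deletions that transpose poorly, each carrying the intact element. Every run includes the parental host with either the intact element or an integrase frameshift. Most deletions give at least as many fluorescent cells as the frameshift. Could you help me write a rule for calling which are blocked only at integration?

Add catalytically dead integrase controls before setting the rule. Your deletions encode integrase protein, which raises recombination even without catalysis. The frameshift removes that help, so it sets the bar too low however recombinants are detected.

1. Build several active-site substitutions into the fluorescent reporter element. Confirm that integration is abolished and integrase abundance is normal.
2. Run them with your existing controls and deletions, counting fluorescent cells per viable cell.
3. Normalize to wild type. Call the catalytic mutants' mean B and each deletion's value R.
4. Require R to reach a cutoff slightly below B, allowing for allele and replicate scatter, and report R/B.
5. Blot for Gag and integrase, setting aside strains with either reduced twofold or more.

Expect B near two-thirds and the frameshift a little under half, but measure both, since those figures rest on few alleles and another readout. A deletion that merely matches the frameshift is then about a third short and cannot be called integration-specific. Those passing both filters are candidates for a late defect.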